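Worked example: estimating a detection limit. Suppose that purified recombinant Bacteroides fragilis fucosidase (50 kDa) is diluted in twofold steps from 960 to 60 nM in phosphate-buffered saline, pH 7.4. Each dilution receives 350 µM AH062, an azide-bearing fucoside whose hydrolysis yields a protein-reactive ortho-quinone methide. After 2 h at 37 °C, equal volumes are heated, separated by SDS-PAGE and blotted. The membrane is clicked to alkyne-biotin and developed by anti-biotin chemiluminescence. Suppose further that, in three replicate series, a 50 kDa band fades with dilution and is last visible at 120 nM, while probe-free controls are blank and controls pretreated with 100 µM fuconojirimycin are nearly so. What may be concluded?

The band has the expected mass, requires the probe and is nearly abolished by a competitive fucosidase inhibitor, so labelling depends on the active site. Equal volumes were loaded, so the fading follows the amount of enzyme.

A quinone methide can diffuse away before reacting, which raises the question of whether the signal comes from bystander proteins. That would matter in a lysate, but here fucosidase is the only protein supplied. Whether the intermediate reacts inside the active site, on the surface or on a neighbouring enzyme molecule, it still marks fucosidase and still arises from catalysis.

The series runs 960, 480, 240, 120 and 60 nM, so the visual threshold lies between the last two steps. At 50 kDa, 120 nM corresponds to 6 µg/mL, or 6 ng per microlitre of labelling reaction.

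AH062 therefore detects the purified fucosidase in an activity-dependent manner, with a detection limit of about 120 nM under these labelling and blotting conditions.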